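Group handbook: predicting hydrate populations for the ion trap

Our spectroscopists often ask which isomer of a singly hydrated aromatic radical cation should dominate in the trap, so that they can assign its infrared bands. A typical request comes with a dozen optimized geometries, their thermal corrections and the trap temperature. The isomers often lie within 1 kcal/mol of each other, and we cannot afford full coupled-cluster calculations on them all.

Populations depend exponentially on energy, so an error of 0.5 kcal/mol changes a room-temperature ratio roughly twofold. Use HFLD, which adds local coupled-cluster dispersion to Hartree–Fock, as follows.

1. Run unrestricted Hartree–Fock (UHF) on each complex and its fragments, and form the counterpoise-corrected difference E_UHF(complex) − ΣE_UHF(fragments). This is the key choice. Restricted energies look tidier, but tend to be less accurate for these hydrates by several tenths of a kcal/mol. The evidence is narrow and the cause unsettled. Ignore UHF's troubles in MP2, which do not predict HFLD accuracy.

2. Add the dispersion energy computed with quasi-restricted orbitals (QROs). Only this term needs a restricted determinant, and it barely depends on which one you use. Take care not to copy the QRO reference energy into step 1.

3. Use TightPNO with TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, because cheaper settings blur differences between binding motifs. Do not extrapolate the pair natural orbital space, since convergence is not smooth. Watch for failed virtual orbital localization when delocalized ions meet large diffuse basis sets.

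4. Inspect ⟨S²⟩ for every complex and open-shell fragment. A pure doublet gives 0.75, and a deviation above about 0.2 is a warning rather than a calibrated cutoff. If contamination is strong, also compute QRO and restricted open-shell (ROHF) totals, which may then be better.

5. Check a representative complex against canonical or DLPNO-CCSD(T), especially if the references disagree.

6. Look for a large nondispersive term in a local energy decomposition of the DLPNO-CCSD(T) interaction energy. If you find one, use that full method. Where correlation drives charge transfer, as in hemibonded isomers, HFLD can underbind by several kcal/mol with any reference.

7. Add fragment deformation energies and thermal corrections to obtain relative free energies. Normalize exp(−ΔG/RT) over the isomers to get equilibrium populations.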